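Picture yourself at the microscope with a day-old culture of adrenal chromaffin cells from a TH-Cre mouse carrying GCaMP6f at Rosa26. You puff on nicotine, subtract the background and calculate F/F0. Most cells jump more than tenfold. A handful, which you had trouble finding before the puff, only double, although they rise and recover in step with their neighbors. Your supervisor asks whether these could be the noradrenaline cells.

Plot each peak ratio against background-subtracted resting brightness before proposing a cell type. Faint cells with normal kinetics probably express little indicator, which happens with TH-Cre even at Rosa26. Why doesn't dividing fix that? The likely, though untested, reason is that F0 includes autofluorescence, A, alongside indicator, G. A true fold change R then reads as 1 + (R − 1) × G/(G + A), so ratios can shrink about sevenfold. Check with GFP staining, report faint and bright cells separately, and consider Sox10-Cre for more even labeling.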